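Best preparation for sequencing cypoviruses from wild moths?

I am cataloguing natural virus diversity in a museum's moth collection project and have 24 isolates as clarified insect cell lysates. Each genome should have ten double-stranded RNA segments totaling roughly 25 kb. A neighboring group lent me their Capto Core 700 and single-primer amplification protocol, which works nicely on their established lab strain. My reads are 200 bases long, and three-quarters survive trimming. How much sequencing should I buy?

Build in an rRNA depletion step matched to your cell line before you buy any sequencing. The borrowed protocol leaves room for abundant host RNA, since the resin captures only material under about 700 kDa and the amplification copies host templates as well. A well-adapted lab strain may be plentiful enough to conceal this.

Extract RNA after two resin treatments. Hybridize DNA oligos spanning your cells' 18S, 28S and mitochondrial RNAs, and apply RNase H, DNase I and a bead purification in that order. Only then reverse transcribe. Probes designed for vertebrates may match insect RNA poorly.

With reovirus field isolates in chicken cells, this is generally the difference between 1–5% viral reads and a majority. Whether insect cultures behave identically is uncertain, so sequence a few wild isolates shallowly with and without depletion and count host and viral reads.

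Put that fraction into 200 × 25,000 / (200 × 0.75 × viral fraction). You would need about 1.7 million reads per isolate at 2%, 330,000 at 10%, or 67,000 at 50%. Buy extra for uneven pooling.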